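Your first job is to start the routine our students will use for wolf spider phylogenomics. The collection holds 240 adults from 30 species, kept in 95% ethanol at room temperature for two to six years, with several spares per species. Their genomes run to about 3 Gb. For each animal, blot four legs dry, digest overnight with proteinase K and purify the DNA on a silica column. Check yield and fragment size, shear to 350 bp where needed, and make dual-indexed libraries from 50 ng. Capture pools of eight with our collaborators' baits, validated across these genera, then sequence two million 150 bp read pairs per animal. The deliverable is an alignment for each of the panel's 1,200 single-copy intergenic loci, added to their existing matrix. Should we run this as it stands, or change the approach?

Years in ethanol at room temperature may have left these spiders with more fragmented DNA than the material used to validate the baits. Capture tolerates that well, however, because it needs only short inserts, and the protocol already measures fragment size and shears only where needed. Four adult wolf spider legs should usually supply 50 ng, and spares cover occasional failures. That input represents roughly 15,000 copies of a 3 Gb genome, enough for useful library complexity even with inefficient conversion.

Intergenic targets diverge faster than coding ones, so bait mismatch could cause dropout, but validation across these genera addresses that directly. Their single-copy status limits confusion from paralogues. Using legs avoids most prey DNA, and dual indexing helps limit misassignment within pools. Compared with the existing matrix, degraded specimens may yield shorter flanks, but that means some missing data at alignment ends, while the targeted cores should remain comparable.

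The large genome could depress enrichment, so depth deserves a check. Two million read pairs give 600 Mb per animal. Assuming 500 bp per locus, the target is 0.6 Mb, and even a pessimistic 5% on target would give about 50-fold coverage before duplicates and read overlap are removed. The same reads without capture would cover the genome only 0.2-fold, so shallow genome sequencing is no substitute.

The other common way to avoid sequencing most of a large genome is to sequence only what is transcribed. Whether that helps depends on where the required loci lie, and all 1,200 lie between genes. A transcriptome would largely miss them however well the RNA had survived in ethanol, and the coding sequences it did supply would have no counterparts in the collaborators' matrix. The condition of the RNA therefore has no bearing on this choice, and there is no reason to spend specimens testing it. Capture from genomic DNA selects exactly the loci that have to be aligned.

The depth estimate does assume that the eight animals in a capture share the reads fairly evenly. Libraries of very different quality may compete unequally, leaving the most degraded specimens short. The fragment sizes are already being measured, so grouping similar libraries in each pool costs almost nothing.

The routine should run as it stands, with 50 ng per library, pools of eight and two million read pairs per animal. Confidence is high that it will deliver the alignments, with the scattered gaps normal for capture data.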